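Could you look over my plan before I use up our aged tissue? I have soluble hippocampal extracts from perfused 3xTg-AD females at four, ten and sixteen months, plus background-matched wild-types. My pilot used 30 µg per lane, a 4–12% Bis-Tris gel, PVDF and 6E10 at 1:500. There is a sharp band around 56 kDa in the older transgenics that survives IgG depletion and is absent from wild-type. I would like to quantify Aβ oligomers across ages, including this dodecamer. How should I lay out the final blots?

Before running them, obtain hippocampus from a mouse that expresses human tau but no human APP. Your mice express both, and wild-types express neither, so the pilot cannot tell you which transgene produces the band. Tau-only lysate can give a 6E10 band near 55 kDa. If 6E10 is binding tau, that band would survive perfusion and IgG depletion and could grow with age, just as yours does.

1. Request rTg4510 or JNPL3 tissue, since both share your P301L mutation. Match age, region and extraction, and match tau isoform and expression as closely as possible.
2. Load it beside your samples, with an APP transgenic lacking human tau, your wild-type and synthetic Aβ.
3. Probe a duplicate, including the tau-only lane, with secondary alone to reveal any IgG heavy chain near 50 kDa.
4. Probe another for total human tau to compare positions and amounts. Trust a blank control lane only if it holds at least as much tau as your oldest samples.
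5. If the tau-only lane has the band, that signal cannot be human Aβ. Suspect cross-reactivity if it needs the primary antibody, is missing from wild-type and comigrates with tau. Leave your matching band out of the oligomer totals until it is identified, since counting it could inflate them by its whole intensity. Do not subtract one lane from another, because the lines express different amounts of tau.
6. Check whether tau immunodepletion removes the band relative to mock depletion, and whether Aβ40 or Aβ42 end-specific antibodies recover it.
7. Distinguish the remaining bands from APP fragments, particularly C99 near 12 kDa, before adding them up.

The evidence for this concern is an incidental observation in PS19, a P301S line, and tau was never confirmed as the source. Your band may still be Aβ, and these blots will help you decide.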